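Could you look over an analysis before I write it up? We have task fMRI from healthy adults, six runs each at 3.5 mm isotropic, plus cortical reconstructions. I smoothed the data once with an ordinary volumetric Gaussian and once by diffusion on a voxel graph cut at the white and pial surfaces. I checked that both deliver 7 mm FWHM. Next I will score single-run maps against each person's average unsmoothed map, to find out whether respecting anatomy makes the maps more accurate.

Your voxels are at least as wide as most cortex is thick, so the cut graph will often be a sheet one voxel deep. FWHM describes spread along the connections that remain, and verifying it does not tell you how many voxels get averaged. In ideal geometry, a kernel two voxels wide averages about 27 in a volume and nine in a sheet, leaving 1.7 times the noise standard deviation. If your score penalizes blur, diffusion can win just by doing less.

1. Rebuild each reference from runs other than the one being scored. An unsmoothed average containing that run shares its noise and probably favors light smoothing.
2. Analyze the data with no smoothing, and with both methods at 3, 6, 9 and 12 mm as well as your 7 mm.
3. Pass many realizations of unit-variance white noise through each pipeline, on each person's own grid and graph. Include any resampling, which adds smoothness. At each gray matter voxel, take the variance across realizations. The effective number of voxels averaged is N = 1/variance.
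4. Add a narrower Gaussian whose median N equals that of diffusion. This is the control that matters most. The match is approximate because real noise is spatially correlated, so also compare residual variance in your data.
5. Plot Dice, correlation and absolute error against N. If both methods follow one curve, the amount of averaging is enough to explain their difference. If diffusion does better at matched N, that supports an anatomical benefit. If neither beats no smoothing, say that the better one degraded agreement less.
6. Report between-run reliability and the share of active voxels in gray matter separately, since maps can become more repeatable without becoming more accurate.

The constraint may well help, though probably more with finer voxels. Without these controls, claim only better agreement at equal FWHM, possibly reflecting weaker effective smoothing.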